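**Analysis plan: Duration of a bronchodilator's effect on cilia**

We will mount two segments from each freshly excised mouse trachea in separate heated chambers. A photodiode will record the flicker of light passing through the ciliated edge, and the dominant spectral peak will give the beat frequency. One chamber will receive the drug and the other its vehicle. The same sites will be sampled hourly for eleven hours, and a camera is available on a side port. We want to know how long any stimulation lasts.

**Conditions for valid data.** Each liter of chamber fluid will contain 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose, giving 150, 4.15 and 10 mM. Glucose is the deciding ingredient at this duration. In a simple salt solution, even a buffered one, the tissue slows over hours, which could be mistaken for the drug wearing off. Calcium, magnesium and buffer are unnecessary for sustained beating, but we will supply calcium or buffer if the drug response requires extracellular calcium or fixed pH.

**Handling.** Dissection will use the same fluid, and chambers will stay at 37–37.5 °C with no CO₂ supply. Tissue will be neither rinsed in cold plain saline nor refrigerated, since either silences many cells.

**Primary outcome.** For each mouse and hour, we will calculate R = drug-chamber frequency ÷ vehicle-chamber frequency. We will summarize R across mice with confidence intervals and report its return toward 1. We will not use change from hour zero as the drug effect. Glucose-fed tissue speeds up by around a third on its own, whatever detector is used, so a brief effect could look permanent. Richer medium also shows a rise, and the cause is unknown.

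**Tissue quality.** A photodiode can return a normal peak from a few surviving cells. We will therefore verify frequency with one second of video at about 300 frames per second, then take ten seconds at 30 frames per second for beating-cell counts and 1 µm bead tracks. Directionality is net displacement over path length, with values above 0.9 expected when fresh and values near 0.2 indicating Brownian motion. Late flow may slow even in complete medium.

**Pilot.** Support for this fluid is sparse, limited to frequency, and does not cover repeated observation of one site. An eleven-hour untreated run against L-15 with 10% fetal bovine serum will first establish our own drift, flow, viability and pH.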